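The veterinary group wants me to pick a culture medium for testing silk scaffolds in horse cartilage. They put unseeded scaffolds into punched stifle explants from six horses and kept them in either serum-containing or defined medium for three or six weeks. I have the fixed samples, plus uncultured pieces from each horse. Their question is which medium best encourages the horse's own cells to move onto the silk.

Most people would count cells on the silk and choose the higher number. I could end up choosing whichever medium damages cartilage fastest that way. Explants gradually lose their articular surface, and chondrocytes seem to escape from the loosening matrix and settle nearby. What matters most is that I pair each count with the condition of the surface in the same section.

First I'll have someone mask the labels on vertical sections that include that surface. The uncultured pieces will tell me what preparation alone did.

Next I'll examine the surface from end to end. Smooth earns 0, loss of the thin lamina splendens earns 1, moderate superficial erosion earns 2, and total surface loss earns 3. I can't rely on safranin O or collagen II, because peeling cartilage can still stain well.

Then I'll move to the silk, giving 0 for no cells, 1 for up to four, 2 for five to nineteen, and 3 for a continuous layer. Raw counts will cover anything in between. I'll log cartilage outgrowth and interior cells separately, checking pore size before interpreting an empty core.

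Each explant contributes one summary to plots of erosion and colonization by medium and time. I'll compare media at similar erosion within each time point, and also without adjustment, because the medium may drive erosion. Barely overlapping grades would leave attraction and release inseparable.

A medium giving more cells on equally or better preserved explants has a case for recruitment, allowing for proliferation. Crowded silk beside ragged cartilage suggests release. Sparse silk beside smooth cartilage suggests protection, with attraction still possible.

Finally, I'll inspect spare samples for peeling and emerging cells by scanning electron microscopy, and stain for collagen I, since emigrants can turn fibroblast-like.

Not every lab sees this association, and the matched comparison hasn't been validated. I need to see whether it holds in these horses before recommending anything.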